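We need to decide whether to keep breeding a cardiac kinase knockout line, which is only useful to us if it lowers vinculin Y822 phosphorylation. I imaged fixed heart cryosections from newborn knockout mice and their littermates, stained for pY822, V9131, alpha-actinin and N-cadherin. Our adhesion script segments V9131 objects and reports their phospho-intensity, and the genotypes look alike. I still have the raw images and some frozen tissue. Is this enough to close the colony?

Keep the colony until you have reanalyzed the images, because your script probably excluded most of the pY822. In newborn mouse heart, that signal is chiefly in cytoplasmic puncta that V9131 fails to label. A conformational change is a possible but unproven reason. The knockout could have lost most of its puncta while your adhesion measurements stayed flat.

First, outline whole cardiomyocytes from alpha-actinin, including their interiors, and define junctions from N-cadherin. Using single confocal planes and thresholds from negative controls, measure background-subtracted pY822 over the entire cell area. Compare genotypes with one value per animal. Also divide mean junctional intensity by mean cytoplasmic intensity, so that you can distinguish redistribution from loss.

Next, confirm that the puncta vanish in newborn Y822F tissue, which lacks the phosphorylatable residue. If that is unavailable, phosphatase treatment and another pY822 antibody give weaker support.

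Finally, compare phospho-to-total band ratios on denaturing blots of your frozen tissue. Retire the line only if both assays are precise enough to exclude a reduction you would care about.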